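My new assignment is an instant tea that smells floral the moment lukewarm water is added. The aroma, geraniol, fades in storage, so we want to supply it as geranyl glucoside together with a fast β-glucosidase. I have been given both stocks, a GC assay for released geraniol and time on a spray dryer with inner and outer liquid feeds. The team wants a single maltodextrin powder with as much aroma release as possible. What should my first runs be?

The aroma released on wetting can come only from precursor that survived drying, and a droplet stays wet long enough for a fast enzyme to spend some. Putting the glucosidase in the core to shield it could therefore give me excellent enzyme activity and weak tea.

I can reason with Pe = κ/(8D), in which κ describes how quickly diameter squared falls and D is diffusivity. The protein diffuses slowly, has a high Péclet number and should be stranded in the early crust. The glucoside moves readily toward the center, which is the last place to dry. I want no enzyme waiting there.

So the glucoside goes in the inner feed and the glucosidase in the outer, with the outlet no hotter than 50 °C. My benchmark will be the same amounts dried apart and blended. If release is low and fresh enzyme cannot restore it, precursor has already gone.

I am extrapolating from alliinase, and the mechanism is inferred. My enzyme might tolerate surfaces badly, so I will make the reversed powder too.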